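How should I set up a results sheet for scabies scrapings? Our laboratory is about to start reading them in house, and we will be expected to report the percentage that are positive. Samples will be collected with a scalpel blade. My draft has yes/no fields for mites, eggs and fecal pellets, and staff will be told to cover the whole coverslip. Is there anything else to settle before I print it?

The most useful change is to add fields for broken material. Scalpels slice through mites, and larvae leave ruptured shells behind, so many positive slides hold nothing intact. Staff following your draft could look straight at the evidence and call it debris.

Train everyone on reference images, then have them scan the full potassium hydroxide mount at 100× and fill in five separate fields.

1. Enter a mite when the mouthparts and most of the body lie in one field of view.
2. Enter an egg when its shell is complete.
3. Enter a mite fragment for a piece with mouthparts, a body piece without them, or legs on their own. A body piece may show just one long bristle or a few spines.
4. Enter an eggshell fragment for joined halves (often forming a V), a single boat-shaped half, a narrow sliver or an irregular scrap.
5. Enter pellets only when they form piles. If nothing else is present, two experienced readers must agree.

Artefacts can mimic slivers and scraps, so photograph those and get another opinion before the slide is thrown away.

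Your main result is the number of slides with any accepted finding divided by the number examined. Beside it, give the result from fields 1, 2 and 5 alone. The gap is what fragments contribute. Then recalculate without counting slides supported only by slivers or scraps as positive, to see how much depends on the doubtful shapes.

Ignoring fragments could cost up to about a third of your positives, or fewer if those slides also carry pellets. That estimate is not well established across laboratories, so rely on your own gap and never apply a multiplier. Finally, tell clinicians that five empty fields do not rule out scabies, because the scraping may have missed it.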